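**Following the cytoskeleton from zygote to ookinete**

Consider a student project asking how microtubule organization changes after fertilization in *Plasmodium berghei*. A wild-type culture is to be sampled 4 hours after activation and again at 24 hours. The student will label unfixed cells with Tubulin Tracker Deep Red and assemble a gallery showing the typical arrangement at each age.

Before staining the 24-hour sample, permeabilize it for 2 minutes with 250 µg/mL lysophosphatidylcholine, then wash. Young zygotes admit the dye unaided, but the mature ookinete's membrane impedes it. Staining both directly would therefore suggest that microtubules disappear during development, when they are actually present.

Because outcomes differ among laboratories, the first attempt should include untreated ookinetes to check that the step is needed. Treatment labels only part of the population, and the remaining dark cells do not demonstrate microtubule loss. Build the gallery from labeled cells, and state what fraction they represent.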